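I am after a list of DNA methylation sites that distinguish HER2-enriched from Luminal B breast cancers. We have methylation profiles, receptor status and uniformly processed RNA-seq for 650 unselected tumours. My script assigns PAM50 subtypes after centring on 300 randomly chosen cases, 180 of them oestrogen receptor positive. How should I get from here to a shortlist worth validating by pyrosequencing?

Most people would test methylation against those labels directly, but roughly 5% would change with the random seed, because borderline tumours match two centroids almost equally. Your shortlist could shift with them, so settle the labels first.

1. Group all 650 tumours by their present call.
2. For each gene, calculate reference = (sum of the K subtype means of log2 expression) / K, dropping Normal-like if scarce.
3. Subtract this from the uncentred log2 data and call subtypes again.
4. Rerun from ten seeds, expecting about 99% pairwise agreement, and flag remaining switchers before testing methylation.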